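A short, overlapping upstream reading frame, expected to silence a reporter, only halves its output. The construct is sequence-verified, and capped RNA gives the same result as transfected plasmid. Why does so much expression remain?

Most likely, many ribosomes scan past the upstream AUG. An overlapping frame only diverts those that initiate there, so twofold repression is quite ordinary. The RNA result argues against cryptic promoters or splicing, leaving these causes, likeliest first:

1. The upstream start is inefficient. Give it a strong Kozak context, particularly a purine at -3 and G at +4. If it lies within about 20 bases of the cap, lengthen the leader, since very early starts are often skipped. If it is only a few bases from the reporter AUG, even a strong start can leak, so also try about 15 extra bases between them, keeping them out of frame and adding no AUG or stop. Spacing may not help in every leader, so test the strong context with and without it.

2. The reporter uses another start. An in-frame AUG shortly beyond the upstream frame's stop could allow reinitiation and yield an active, shortened protein. Mutate any candidate, as the size difference may be invisible on a blot.

3. Ribosomes move back and reinitiate at the reporter AUG. This is mainly plausible when the overlap is only a few bases. Extend it to 50 or more using changes that are silent in the reporter.

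Compare your construct with a strong-context version, an extended-overlap version and one lacking the reporter AUG, normalising to a control without the upstream AUG and staying within the assay's linear range. Activity without the reporter AUG reveals another start. If stronger context helps but not enough, add one or two more out-of-frame upstream AUGs, each of which catches some of the remaining ribosomes.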